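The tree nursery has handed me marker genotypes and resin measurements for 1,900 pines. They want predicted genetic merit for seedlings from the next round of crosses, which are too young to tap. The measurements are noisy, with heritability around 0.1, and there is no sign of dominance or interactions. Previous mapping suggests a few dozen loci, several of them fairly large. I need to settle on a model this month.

Most people would fit GBLUP and stop, reasoning that an additive trait with scarce, noisy records leaves machine learning nothing to find. That overlooks how few loci are involved. GBLUP assigns equal prior variance to all markers and gains almost nothing from sparsity. A random forest can keep splitting near the large loci. Around 50 QTL it can come out ahead, particularly with 1,000–2,000 records and heritability as low as ours.

That expectation comes from one livestock simulation design, and linkage disequilibrium in pines may differ, so I should check it. I will use our genotypes to simulate parents and offspring under nested sets of 50, 100 and 5,000 QTL. One replicate is for tuning, and twenty others go to both models. I will correlate offspring predictions with true values and report forest minus GBLUP, with standard errors.

QTL number matters most, since forest accuracy slides as it rises while GBLUP stays nearly level. I will adopt the forest only if it wins where our mapping places us. Bayesian variable selection deserves a run too, as it also exploits sparsity.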